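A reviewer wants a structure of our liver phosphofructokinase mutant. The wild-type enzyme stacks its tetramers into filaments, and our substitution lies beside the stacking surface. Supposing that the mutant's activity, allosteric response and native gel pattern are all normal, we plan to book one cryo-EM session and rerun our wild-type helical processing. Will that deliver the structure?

Work forward from what generates each signal. A rate comes from working active sites, so any unit that catalyzes and responds to effectors without stacking gives a signal without filaments. A band reflects migration under gel conditions. A micrograph records whichever assemblies survive blotting and freezing. Normal rates and bands therefore do not imply filaments in ice, and a filament tracer passes over free particles.

Human cystathionine beta-synthase P422L can look biochemically normal yet give only dimers and occasional tetramers on ligand-free grids. Its dimers may bind each other weakly, or a fragile domain may give way during grid preparation. Your mutant might behave similarly, so the workflow has to follow from images.

Freeze mutant and wild type at equal concentration in one buffer, with and without ligand. Watch for precipitate, and take a few micrographs at the intended collection settings. Where the mutant forms filaments, trace them. If only wild type does, begin by blob-picking at tetramer dimensions, with a box 1.5–2 times the longest axis, a larger pick for tetramer pairs and no helical symmetry. Schedule this comparison before booking the reviewer's dataset.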